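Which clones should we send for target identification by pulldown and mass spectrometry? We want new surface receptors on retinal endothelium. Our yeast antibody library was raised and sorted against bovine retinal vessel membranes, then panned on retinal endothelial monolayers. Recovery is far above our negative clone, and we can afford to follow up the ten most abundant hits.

Hold off, because those ten may mostly recognize extracellular matrix. Both your immunogen and your monolayers can contain it, and a negative clone cannot expose that. Restart from the sorted pool. Before every cell incubation, including the first, adsorb the yeast on matrix deposited by your retinal cells and decellularized without enzymes, then carry forward whatever stays unbound. Purified collagen offers too few antigens. Track output divided by input on each surface, and submit clones that strongly favor cells. This approach has little validation, so confirm soluble binding to live cells before paying.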